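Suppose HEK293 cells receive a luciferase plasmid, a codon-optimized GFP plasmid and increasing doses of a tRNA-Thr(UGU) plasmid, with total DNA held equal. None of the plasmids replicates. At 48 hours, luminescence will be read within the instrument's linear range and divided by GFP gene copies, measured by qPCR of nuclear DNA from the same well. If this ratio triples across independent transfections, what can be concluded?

Model answer. Detector saturation can be dismissed because the readings lie in the linear range. A subtler issue is that the delivery control sits inside the treated cells. If a treatment increases its own control, the quotient understates the effect. That happens with GFP protein, which this scarce tRNA raises in HEK293 cells despite a near lack of matching codons.

For that distortion to arise, however, the denominator must depend on the reporter's expression. Here it is a count of non-replicating DNA molecules. Making more GFP from each template creates no additional templates, so the count still reflects delivery.

The ratio can therefore be read in the ordinary way. Extra tRNA raises luciferase output about threefold per unit of delivered plasmid, and that figure should be reported with its variation between transfections.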